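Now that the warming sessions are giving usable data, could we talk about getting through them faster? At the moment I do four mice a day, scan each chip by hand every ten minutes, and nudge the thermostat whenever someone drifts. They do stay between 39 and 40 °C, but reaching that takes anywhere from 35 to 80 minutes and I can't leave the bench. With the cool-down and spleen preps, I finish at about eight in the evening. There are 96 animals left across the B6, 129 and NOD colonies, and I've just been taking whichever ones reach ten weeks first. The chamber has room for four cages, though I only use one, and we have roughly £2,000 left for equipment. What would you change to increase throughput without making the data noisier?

I'd work up to eight mice a day, then twelve if the spleen preps allow, which leaves eight to twelve sessions.

1. Fix the allocation first. Taking whoever reaches ten weeks can confound strain with date. Set an age window, perhaps ten to twelve weeks, and balance strain, sex and treatment across days. Check NOD glucose beforehand.
2. Preheat the chamber and cages for an hour, using a timer. Cold starts may explain much of your variable ramp. Check existing records for strain and weight effects too.
3. Map all four positions, then pilot with a full load, since extra cages change airflow and add heat. Keep mice per cage constant and rotate positions.
4. Stop steering the whole chamber for one mouse. Use your records to choose a setting for each strain, since these can differ by several degrees. Group cages by strain and weight, and briefly move out any running hot. If strains need different settings, alternate their sessions, each with shams.
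5. Stagger cages by 20 to 30 minutes, timing exposure from reaching 39 °C and keeping the interval to harvest fixed.
6. Buy a multichannel temperature logger with an alarm, a spare reader if affordable, and prep supplies. Full telemetry will probably exceed £2,000.

Keep the ten-minute scans until the loaded chamber proves stable, then ask about longer plateau intervals. Borrowing a colleague for harvests, with tubes labelled beforehand, will do most for your evenings.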